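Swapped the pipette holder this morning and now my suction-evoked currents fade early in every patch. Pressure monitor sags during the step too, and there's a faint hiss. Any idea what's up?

You've almost certainly got an air leak at the new holder. The suction is bleeding away during the step, so the current fades with it. Check these in order:

1. The pipette gasket may be missing, badly seated or too wide for your glass. Match it to the capillary's outer diameter and tighten the cap finger tight, since overtightening distorts it.
2. The tubing may be loose on the side port. Trim off the stretched end and push it on firmly, or use a narrower piece.
3. The seal where the silver wire enters may be missing, or the body may be cracked. Replace the seal or the holder.

To locate it, fit a pipette with its tip melted shut and command about -50 mmHg for a few seconds. Then repeat with the tubing pinched just before the holder. If pinching stops the sag, the leak is at the holder or its port. If it doesn't, check the upstream connections you may have tugged during the swap. If it won't seal, put the old holder back for today.

Once the pressure trace is square, re-zero the pressure and try a patch. Some decay may remain as normal inactivation, but it should match your earlier recordings. Leave this morning's patches out of any kinetic or pressure-response analysis.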